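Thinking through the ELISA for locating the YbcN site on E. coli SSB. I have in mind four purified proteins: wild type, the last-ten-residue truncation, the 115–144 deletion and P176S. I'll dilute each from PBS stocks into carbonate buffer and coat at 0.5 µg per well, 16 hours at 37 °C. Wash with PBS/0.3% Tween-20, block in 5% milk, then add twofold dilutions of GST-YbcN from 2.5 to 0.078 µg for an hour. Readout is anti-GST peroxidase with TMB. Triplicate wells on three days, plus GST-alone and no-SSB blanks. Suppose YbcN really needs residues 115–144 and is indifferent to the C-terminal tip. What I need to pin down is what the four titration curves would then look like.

I'll begin with the amounts. Half a microgram of SSB is about 26 pmol of monomer. A high-binding well holds roughly a few hundred nanograms, so I am offering about enough to fill it, and 16 hours is ample for adsorption. Taking GST-YbcN as roughly 45 kDa and assuming 100 µL, my series supplies about 55 down to 1.7 pmol, or 550 to 17 nM.

Could unequal coating mimic lost binding? All four proteins retain the same folded core, which should provide much of the contact with the plastic, and the largest deletion removes only 30 of about 178 residues from a disordered linker. Modest coating differences could shift the curve heights, but flattening one would need a severalfold loss or more, which is unlikely near surface saturation. Warm carbonate may disturb some of the core, but a disordered site has no fold to lose, and some copies should remain exposed. Parallel wells probed with polyclonal anti-SSB would be a simple confirmation.

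I also need to consider saturation. If binding is very tight or TMB develops too long, the top points will bunch together and conceal small differences. The 32-fold range gives me room to see these lower down, and saturation would not lift a true nonbinder to the wild-type level. GST dimerisation may strengthen retention during washing, so any midpoint is only an apparent affinity.

I expect wild type, the last-ten-residue truncation and P176S to give similar curves that rise with GST-YbcN, perhaps levelling off towards 2.5 µg. The 115–144 deletion should stay much lower, near the GST-alone and no-SSB backgrounds, with perhaps a slight rise at the highest doses. That pattern would support a requirement for residues 115–144 and none for the tip, although it would not by itself prove direct contact with those residues.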